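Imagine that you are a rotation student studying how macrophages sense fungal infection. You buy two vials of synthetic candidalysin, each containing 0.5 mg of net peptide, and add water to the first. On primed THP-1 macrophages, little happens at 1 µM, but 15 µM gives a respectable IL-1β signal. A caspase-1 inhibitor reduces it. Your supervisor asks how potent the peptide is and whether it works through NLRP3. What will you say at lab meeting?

Say that you need the second vial. In water, candidalysin can remain largely as particles a few micrometres across. It may look roughly tenfold weaker than it is, and engulfed particles can activate NLRP3 themselves. Mixing, heating or adding a little DMSO afterwards will not reliably help. A strongly positive GRAVY score is your advance warning.

The step that matters most is to put neat DMSO directly onto the dry powder. For 1 mM, the volume in µL is 1,000,000 × net mg ÷ molecular weight. That means 302 µL per mg, or 151 µL for your vial.

Next, make a series in DMSO at 100 times your final doses. Dilute each 1:50 in serum-free medium, and add 50 µL to wells holding 50 µL. Give controls the same 1% DMSO and confirm that the cells tolerate it. Pilot 0.1–10 µM on primed cells for three hours, measuring IL-1β and LDH. Choose a dose on the rising part of the curve, probably around 1 µM or below, because cytotoxic doses can yield less IL-1β.

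Now examine the working dilutions at 200× beside vehicle and a soluble control peptide. You want no microparticles, although invisible nanoparticles may remain. Spin 100 µL of each stock at 100 × g for five minutes, remove the upper 80 µL, and restore the remainder to 100 µL with the same solvent. Test equal volumes of both fractions against unspun stock. Activity that shifts into the lower fraction is associated with particles.

Then pretreat cells with 2 µM MCC950 for one hour, using nigericin as your positive control. Inhibition confined to the particulate preparation suggests an artefact. Cathepsin B and phagocytosis inhibitors cannot settle this, since they can reduce both responses. Finally, blot for mature 17-kDa IL-1β.

The evidence is narrow and results vary between laboratories, so run this comparison yourself. None of it excludes NLRP3 activation during real infection.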